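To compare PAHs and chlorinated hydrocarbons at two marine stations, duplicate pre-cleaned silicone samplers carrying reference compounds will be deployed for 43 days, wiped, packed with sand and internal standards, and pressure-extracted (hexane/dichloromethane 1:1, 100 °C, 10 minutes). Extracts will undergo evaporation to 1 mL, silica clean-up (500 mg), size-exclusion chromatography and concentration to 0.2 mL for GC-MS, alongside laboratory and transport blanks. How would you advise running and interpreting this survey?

A dissolved PAH or chlorinated hydrocarbon reaching the sampler crosses a water boundary layer and, increasingly, a biofilm before dissolving in the silicone. A small molecule may equilibrate within days, whereas a heavy one will still be accumulating on day 43. Differences in flow or fouling could therefore mimic a concentration difference between stations. However, the reference compounds leave through the same barriers, so their loss corrects for this.

After retrieval, could accumulated organic matter trap the molecule or overload the clean-up? Wiping removes most growth, while the molecule sits inside a polymer that excludes cells and humic macromolecules. Hot hexane/dichloromethane swells thin silicone and releases it within minutes. Silica then retains polar residues, and size exclusion removes lipids and remaining silicone oligomers. Overloading would take roughly milligrams to tens of milligrams of extractable fouling, which is unlikely from well-wiped samplers. The internal standards also experience the same clean-up losses, so fouling should not distort the comparison.

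The molecule's easiest escape is into air, during handling on deck and evaporation. This matters for naphthalene and lighter chlorobenzenes but little for heavier compounds. Internal standards correct evaporation losses only after spiking, so samplers should be sealed promptly and stored frozen, and extracts never taken to dryness.

The survey should work as planned. Deploy at matched depths, record temperature and salinity, leave room for swelling in the extraction cells, and use unexposed samplers to establish initial reference compound loads. After checking blanks and recoveries, fit each sampler's uptake rate from the fractions retained and calculate water concentrations using silicone-water partition coefficients. Compare stations on these freely dissolved concentrations, which approximate 43-day averages for strongly hydrophobic compounds and reflect the final days for those that equilibrate quickly.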